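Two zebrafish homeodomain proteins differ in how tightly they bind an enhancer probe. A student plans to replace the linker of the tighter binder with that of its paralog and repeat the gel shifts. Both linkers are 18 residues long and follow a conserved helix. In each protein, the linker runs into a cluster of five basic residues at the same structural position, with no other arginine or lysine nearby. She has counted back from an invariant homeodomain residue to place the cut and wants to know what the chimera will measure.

A hasty swap can report a change in the basic cluster as an effect of the linker. Whether this one could do so follows from how the chimera is assembled.

Let the donor's cluster contain D residues and the recipient's contain R, with both ending at the same conserved position. Counting back preserves R positions from the recipient and takes the preceding stretch from the donor. If D exceeds R, that stretch includes D − R residues of the donor's cluster. The gel shift then reflects both a new linker and a longer, more positive cluster. Separating them would require matching the clusters at both ends, gapping the shorter internally, and cutting ahead of each, whatever length resulted.

Here D and R are both five, so D − R = 0. No neighboring basic residue makes either edge uncertain. Counting back therefore lands immediately before both clusters, and the recipient's stays intact.

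The student should build her design as drawn, confirm the junctions, and compare it with wild type at equal protein concentrations. A change in binding will measure the effect of replacing the linker.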